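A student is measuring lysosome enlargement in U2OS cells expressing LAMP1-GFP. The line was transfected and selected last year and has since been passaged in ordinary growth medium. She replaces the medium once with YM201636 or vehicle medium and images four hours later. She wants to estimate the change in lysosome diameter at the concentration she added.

Diameter responds to dissolved inhibitor, and dissolved concentration equals added concentration minus losses. After recent transfection, leftover reagent can precipitate YM201636, creating a loss that calls for at least three washes with complete medium before dosing.

That loss requires reagent in the dish. A year of passaging has removed it, so this term is zero and her single medium change is appropriate.

She should calculate the effect as mean diameter with drug minus mean diameter with vehicle for each independent experiment, then report the average difference and its uncertainty at the stated dose.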